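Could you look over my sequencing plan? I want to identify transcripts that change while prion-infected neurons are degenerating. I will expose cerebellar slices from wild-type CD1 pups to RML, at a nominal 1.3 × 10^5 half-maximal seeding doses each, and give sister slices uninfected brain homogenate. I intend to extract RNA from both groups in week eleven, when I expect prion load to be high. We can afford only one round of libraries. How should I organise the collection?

Find out by staining when your slices lose neuronal markers, and let that set the RNA harvest. In this system prion load levels off near day 77, but Rbfox3 and Syn1 fall detectably below age-matched controls only around day 140. Week eleven would give you heavily infected tissue about two months short of visible loss.

Why such a long gap? My best guess is that RML, multiplying tenfold every 12 days much as it does in a living mouse, takes months to build up, and degeneration then follows weeks behind. Less likely, a gradual decline only becomes measurable then, or older cultures become vulnerable. Week eleven samples may therefore contain early responses, but you could not label them as tissue with demonstrated loss.

1. Titrate your inoculum, since the nominal dose is uncertain.
2. Set up a pilot from two preparations, with untreated infected slices, slices given uninfected homogenate, and infected slices given a known anti-prion compound. The last group checks whether the loss can be prevented.
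3. Fix slices on days 84, 112, 140 and 168. Measure the area stained for Rbfox3 and Syn1 in the granule layer, for example by averaging three fields per slice.
4. Compare groups of equal age, so that changes from long culture are not attributed to infection. Do not wait for a glial signal, because Iba1 rises after the neuronal markers fall and Gfap does not respond.
5. For the sequencing run, provisionally place most replicates at days 140 and 168, with stained sister slices at both harvests.
6. Allow 72 mL of medium per insert for three 1 mL changes a week over 24 weeks, and keep a backup batch.

Pencil in day 168 as the main collection, and pay for libraries only once the infected sister slices show loss against their controls.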